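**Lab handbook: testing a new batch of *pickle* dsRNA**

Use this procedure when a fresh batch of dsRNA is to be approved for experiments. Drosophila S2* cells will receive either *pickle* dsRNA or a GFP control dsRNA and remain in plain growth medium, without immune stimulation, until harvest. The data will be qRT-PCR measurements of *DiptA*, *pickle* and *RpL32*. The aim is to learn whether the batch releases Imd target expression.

Diptericins miss Pickle loss in female flies six hours after strong *Providencia rettgeri* or *Listeria* infection, where *Attacin D* reveals it. Labs differ on that result, so check it with a known derepressed line if you work on infected flies. These cells are unstimulated, and depleting Pickle in them raises Diptericins several thousandfold. The usual readout is right here.

1. Treat three wells with each dsRNA, using cells from one passage, so that culture history cannot explain a difference.
2. Harvest all wells together after the standard knockdown period, because cell density can affect expression.
3. Treat the RNA with DNase and include a control without reverse transcriptase, since genomic DNA would inflate the low baseline.
4. Measure *pickle* with primers outside the dsRNA region, so that leftover dsRNA cannot mask the knockdown.
5. Normalize to *RpL32* to correct for input, and calculate 2^(−ΔΔCt) against the GFP wells.
6. Approve the batch if *pickle* falls and *DiptA* rises strongly. Otherwise, check the dsRNA's integrity and repeat with fresh cells.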